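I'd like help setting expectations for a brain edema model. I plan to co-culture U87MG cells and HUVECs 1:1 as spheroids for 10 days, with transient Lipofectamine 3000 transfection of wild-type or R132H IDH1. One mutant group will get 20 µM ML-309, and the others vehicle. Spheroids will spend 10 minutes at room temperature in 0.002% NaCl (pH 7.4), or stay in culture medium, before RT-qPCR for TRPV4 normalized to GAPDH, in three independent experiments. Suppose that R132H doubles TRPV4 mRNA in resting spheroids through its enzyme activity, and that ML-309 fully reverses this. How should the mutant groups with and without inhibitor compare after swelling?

My first question is what can happen to an mRNA pool in ten minutes at room temperature. Swelling can activate TRPV4 channels quickly, but that leaves little time for transcription or regulated decay. With immediate harvest, I should mostly measure the transcripts already present. Briefly removing ML-309 should not matter either, since rebuilding 2-hydroxyglutarate and its transcriptional effects takes much longer.

If I got a misleading result despite good resting controls and clean amplification, I would suspect which cells survived to RNA extraction. The 0.002% NaCl is about 0.7 mOsm, essentially water, so outer cells may rupture and lose RNA. GAPDH corrects for general loss, but cannot reveal a shift between U87MG cells and HUVECs, or between transfected and untransfected cells. To erase a twofold difference, though, lysis would have to remove nearly all the cells carrying the excess transcript, or strongly favour one treatment group. Both groups face the same overwhelming gradient, and the short exposure partly spares the interior. Some distortion is plausible, but I think that degree of selectivity is unlikely. Comparing RNA yield and an endothelial marker such as PECAM1 before and after exposure would help reveal it.

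I also consider whether transient expression fades over ten days. It often does, but the supposed doubling in resting spheroids already establishes that the effect is present, so fading cannot overturn this comparison.

I expect the mutant group with ML-309 to have about half the normalized TRPV4 mRNA of the mutant vehicle group after swelling, a difference of roughly one PCR cycle. The inhibited group should sit near the equally treated wild-type group. I would read that as the resting difference carried through the exposure, which by itself would not show that mutant IDH1 changes the response to swelling.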